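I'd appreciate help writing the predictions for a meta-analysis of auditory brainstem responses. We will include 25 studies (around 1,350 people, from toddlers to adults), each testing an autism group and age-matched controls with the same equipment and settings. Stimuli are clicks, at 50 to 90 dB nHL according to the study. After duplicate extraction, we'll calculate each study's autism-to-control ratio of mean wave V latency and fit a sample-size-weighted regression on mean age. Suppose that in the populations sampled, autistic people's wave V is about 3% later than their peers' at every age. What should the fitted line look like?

Each study contributes a ratio between two groups of the same age, tested in the same way. If controls average 6.0 ms, the autism group should average 6.18 ms, and if controls average 5.5 ms, it should average about 5.67 ms. Both give 1.03, so normal maturation of latency drops out.

Click intensity deserves a check, because wave V arrives roughly 0.5 to 1 ms later at 50 than at 90 dB nHL, and studies of toddlers might use different levels from studies of adults. That shift exceeds the group difference, but it affects both groups within a study, and a proportional delay survives it unchanged. Even if the delay were really a fixed 0.17 ms, moving the control latency from 5.5 to 6.5 ms would only change the ratio from 1.031 to 1.026. Intensity would have to track age closely to produce even that slight tilt. A substantial slope would require the groups to respond differently to intensity, and nothing given suggests that.

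The fitted line should therefore be horizontal at about 1.03, with an expected slope of zero and an intercept of about 1.03. With around 27 people per group and a between-person standard deviation of roughly 0.25 ms, individual study ratios should scatter around the line with a standard error of roughly 0.01. Sample-size weighting affects the precision of the fit without changing its expected position, and any small fitted slope should usually have a confidence interval that includes zero.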